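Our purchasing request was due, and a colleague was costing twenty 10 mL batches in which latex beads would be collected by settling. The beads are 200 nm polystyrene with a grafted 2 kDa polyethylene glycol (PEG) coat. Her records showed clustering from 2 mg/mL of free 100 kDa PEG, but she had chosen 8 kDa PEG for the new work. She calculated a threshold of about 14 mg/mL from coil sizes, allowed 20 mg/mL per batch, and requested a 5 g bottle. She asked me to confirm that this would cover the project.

I recommended ordering 50 g. Her multiplication was correct, but the dose behind it would probably leave all twenty batches in suspension.

Coil-size arguments badly underestimate how much short PEG these coated beads need. A better planning figure for 2–8 kDa chains is 40–50 times the 100 kDa onset by mass. One possible, untested reason is that small coils enter the coat, while its soft repulsion hides their short-ranged attraction. Dilute formulas also fail above about 50 mg/mL, where 8 kDa coils overlap.

I set out the purchase and preparation this way.

1. Estimate onset as 2 mg/mL × 40–50, or 80–100 mg/mL. Do not convert again for molecular weight.
2. Budget for 150 mg/mL until the working dose is known. The total volume is 200 mL, so the batches could consume 30 g. A 50 g bottle leaves enough for trials and losses.
3. Plan on a 300 mg/mL stock, which reaches that dose on 1:1 mixing. The batches would take up to 100 mL. A 200 mg/mL stock would only just reach onset.
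4. Before committing the beads, run 1 mL trials at 0, 40, 60, 80, 100, 125 and 150 mg/mL. These use less than 1 g altogether. Work near 20 °C and at the production bead concentration, since both conditions matter.
5. Score the tubes for sediment, because short chains should cause rapid separation once the dose is sufficient. Narrow the spacing around the first positive tube, and go higher if all remain dispersed.
6. Confirm that the sediment redisperses when diluted below onset, so that the collected beads can be recovered.
7. Choose a dose comfortably above the measured onset and recalculate the total.

I added that the multiplier has little evidence behind it and may fail for other coatings. It is adequate for a provisional order, but her trial must fix the recipe.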